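In bloodstream-form *Trypanosoma brucei* Lister 427, poly(A)-selected and rRNA-depleted RNA libraries each miss antisense changes that the other detects. Antisense RNA is used to judge transcription termination, so relying on one preparation can make an affected mutant look normal.

Losing the modified DNA base J produces antisense peaks near termination sites only in poly(A) libraries. Losing histone variant H4v nearly doubles antisense across whole transcription units only in depleted libraries. Mutants lacking J plus either H4v or the variant H3v show peaks with poly(A) selection and broad increases with depletion. Losing all three raises antisense broadly in both, but only poly(A) libraries clearly separate this from losing H4v alone.

Wild-type antisense signal is one to two orders of magnitude higher in depleted libraries. The likely explanation for these differences is that poly(A) selection captures only a small pool of antisense RNA, which responds differently from the rest. Library kit differences, such as reads assigned to the wrong strand, could also contribute.

To compare strains, make both stranded library types. This doubles the libraries but catches both the J and H4v patterns. A workable recipe follows.

1. Split DNase-treated RNA from three cultures per strain between the preparations. If available, include J-null and H4v-null positive controls.
2. Count each strand separately in 5 kb windows with 1 kb steps, defining antisense by each unit's direction.
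3. Convert counts to reads per million mapped reads, and divide mutant by wild type within each preparation.
4. Plot the ratios against unit boundaries, scoring local peaks separately from broad increases.

Both preparations measure steady-state RNA, so distinguishing transcriptional readthrough from altered processing or stability requires nascent RNA measurements.

One preparation is enough for broad wild-type sense coverage, where the two agree. Poly(A) selection alone is right when only mature polyadenylated mRNA matters.

Whether the antisense discrepancy extends to other strains, mutants, life stages or relatives such as *Leishmania* isn't established, so check before relying on one preparation there. Run the recipe on just wild type and the mutant that matters most, using your intended kits.

If the two ratio profiles differ by more than replicate cultures do, keep both library types. If neither shows a change, report no detectable antisense change rather than normal termination. If both show the same change in the same places, one preparation will do for following that effect. Agreement in one mutant doesn't guarantee it in another, so start each new mutant with both.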